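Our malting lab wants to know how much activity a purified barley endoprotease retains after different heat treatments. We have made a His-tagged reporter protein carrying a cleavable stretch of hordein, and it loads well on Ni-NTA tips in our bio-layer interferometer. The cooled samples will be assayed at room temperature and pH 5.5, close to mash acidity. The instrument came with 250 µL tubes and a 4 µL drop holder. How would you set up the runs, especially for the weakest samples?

The detail that stands out is a His tag on nickel at mash pH. Acid loosens that attachment, and in a 250 µL tube you can expect a few percent of the reporter to leave each minute without being cut. Even a dead sample would appear active. In a 4 µL drop, net loss essentially ceases, probably because released reporter stays close enough to bind again. Cut fragments have no tag and still depart.

Prepare one buffer for all washes and dilutions, and set shaking to 2200 rpm.

1. Take a baseline for 30 seconds in a tube.
2. Saturate the tip in a drop of reporter, starting with 14 µM for 60 seconds.
3. Rinse off the excess in a tube for 60 seconds. The signal will sag, and you need not wait for it to stop.
4. Give the tip 30 seconds in a fresh drop of buffer. This is the essential step, because it halts the decline and gets the vessel-change shift over before measurement. Expect the trace to level out.
5. Exchange that drop for 4 µL of barley enzyme.
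6. Fit the straight portion, usually seconds 2 to 10. The rate is −Δsignal/Δtime minus the rate of a drop blank.

Dilute the unheated enzyme until rate is proportional to concentration, then use that dilution and equal reporter loading for every sample. Retained activity is 100 × heated rate/unheated rate. Never subtract drift measured in a tube, since that could erase the real activity of your weakest samples.

Drop stability has been checked only briefly, with few substrates and in high salt. Confirm that buffer alone and fully inactivated enzyme stay nearly flat for your whole recording, and keep each drop under about five minutes. Avoid chelators and digestible blocking proteins. If blanks still fall, switch to another capture chemistry.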